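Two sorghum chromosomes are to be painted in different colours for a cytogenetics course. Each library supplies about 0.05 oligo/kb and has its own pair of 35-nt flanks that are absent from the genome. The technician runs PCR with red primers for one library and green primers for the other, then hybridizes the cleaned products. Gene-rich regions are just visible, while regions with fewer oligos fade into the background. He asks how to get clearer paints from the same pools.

**Question 1. How many labelled secondary oligos should he order to bind the flanks, and why?**

He should order four per colour, making eight. It is tempting to order one per flank and avoid complementary sequences, which could stick together. However, each PCR product has two strands, and both attach to the chromosome with their flanks exposed. The two flanks and their two reverse complements are separate targets.

A strand holds one primer dye plus two for every flank bound by a dual-labelled secondary. Two secondaries per library allow an average of three dyes per strand, while four allow five. Real occupancy may be lower, but pairing in solution does not wipe out the benefit of covering every site.

**Question 2. How should he prepare and apply them?**

He first removes from each flank sequence the 2 nt adjacent to the genomic segment, so that the dye has room. For each library, he orders the two resulting 33-mers and their reverse complements, labelled at both ends to match its primers. Each set of four becomes a 10 µM premix.

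Next he amplifies each library with its labelled 20-nt primers and column-purifies the product. He can skip single-strand preparation, because the duplex with four secondaries should be about as bright.

He adds roughly 1 µL of each probe and each premix to formamide, SSC and dextran sulfate mix, keeping the total at 18–20 µL. He denatures everything together, applies it to the denatured slide and incubates overnight at 37°C. Ordinary washes follow, with no second hybridization.

**Question 3. How can he tell whether it has worked?**

He should image slides with zero, two and four secondaries per library, holding exposure constant within each channel. Brightness should climb in that order, and the most thinly covered arm is the best place to judge. This check matters because the approach has had little testing across species and preparations. He should then titrate the amounts against background. Repetitive regions with no library oligos will be dark under every condition.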